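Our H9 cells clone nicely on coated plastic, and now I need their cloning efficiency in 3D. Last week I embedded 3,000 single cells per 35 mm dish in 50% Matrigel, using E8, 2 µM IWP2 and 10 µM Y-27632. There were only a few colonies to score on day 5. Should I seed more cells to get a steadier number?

Change the medium before raising the density. E8 contains no albumin, and Y-27632 by itself does not adequately rescue scattered cells inside Matrigel. Dissolve 100 mg bovine serum albumin per 10 mL E8 to make 1%, filter it, and add your 10 µM Y-27632 and 2 µM IWP2. Use this for both suspension and overlay, withdrawing albumin after 24 hours. Survival should approach what 10% CloneR provides. Not every lab sees the gain, so run triplicates beside your old recipe and CloneR, then compare the counts.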